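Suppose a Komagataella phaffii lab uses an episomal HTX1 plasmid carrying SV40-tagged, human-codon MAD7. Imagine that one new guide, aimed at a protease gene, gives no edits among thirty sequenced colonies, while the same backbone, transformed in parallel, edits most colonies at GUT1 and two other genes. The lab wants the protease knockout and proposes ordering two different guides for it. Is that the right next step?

Each editing rate arises from two sets of ingredients. One is shared across targets and includes the nuclease, its coding sequence, its NLS and the scaffold. The other belongs to the target and includes the spacer and the site that it recognizes.

A shared ingredient that prevented editing would depress the rates at the control genes too. The NLS is a real suspect when human-codon MAD7 with SV40 gives few or no GUT1 mutants on this kind of vector, and the host's Set7 NLS then edits far better.

Here, however, the same backbone edits most colonies at three genes. Enough active MAD7 is evidently reaching the nucleus, and cells are surviving it, so the reason for Set7's advantage has no bearing on the decision. What changes between success and failure is the guide and its target, which makes the guide the first thing to replace.

Choose two new sites with TTTN PAMs early in the protease coding region, include the GUT1 guide as a control, and sequence the transformants. Keep SV40 and order the guides.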